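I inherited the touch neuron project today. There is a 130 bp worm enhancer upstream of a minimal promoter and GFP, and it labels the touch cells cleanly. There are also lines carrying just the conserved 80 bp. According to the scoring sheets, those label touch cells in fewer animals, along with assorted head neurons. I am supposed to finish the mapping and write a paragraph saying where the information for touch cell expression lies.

My first impulse is to write that it all lies in the 80 bp. But why the head neurons? If that piece is loosely active in neurons generally, touch cells could simply be among those it happens to reach. That would tell me little about the missing ends. Cutting them off also changes what adjoins the core, and at what distance. With mutated ends in place, I might see no GFP at all.

First I need a trustworthy baseline. The 130 bp is my shortest specific fragment, and it extends past the conservation, where the alignment may have overlooked something.

Next I will rescore the truncation with separate columns for touch cells, other neurons and other tissues, noting brightness too. I will also flip the core to see whether its activity survives.

Most of my effort goes into six constructs. Three lack the upstream end, the downstream end, or both. Three carry unrelated DNA in those same positions, base for base. Only the latter ask whether the ends can be changed within the full-length element.

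Suppose those go dark. I will be tempted to blame a repressor site in my filler, but if each end does it independently, I would need two accidents. I will check with a different filler and with native fragments between 80 and 130 bp, without assuming that longer means brighter. Dark will count only in several independent lines showing the transformation marker, examined beside the intact reporter.

Then I will split the core and scan it in blocks, looking for a broadly activating part and a damping part. Anything interesting gets remade in the 130 bp.

Even if the ends prove essential, I will not have shown that they relieve repression, or that the endogenous gene needs them. For now my paragraph can say that the isolated core gives less reliable, broader expression, and that the role of the ends is unresolved.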